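Reading all-pink caspofungin rows in *Candida auris*

On Sensititre YeastOne YO10 plates read by eye at 24 hours, some clade I *Candida auris* isolates turn the entire caspofungin row pink despite having wild-type *FKS1* and low reference minimum inhibitory concentrations (MICs). Reading by color puts them above 8 mg/L. Expect about a third of clade I wild types to be falsely called resistant, and more in some clonal groups. True *FKS1* mutants also produce all-pink rows, so you cannot simply dismiss the result.

The dye reports metabolism, and these wild-type wells turn pink even where growth is visibly reduced. A possible explanation is paradoxical growth (the Eagle effect), but this isn't established. Trailing or tolerance could also leave enough active cells to convert the dye. Use both steps below, which work either way.

First, when the caspofungin row is entirely pink, ignore color and record the lowest concentration that reduces growth by about 50% against the drug-free well. This corrects most falsely resistant wild types. The reading is subjective and off-label, so note which endpoint you used.

Second, for every isolate, read anidulafungin and micafungin by color, and flag a possible mutant if either MIC exceeds 0.25 mg/L. This catches mutants that the usual cutoffs miss while flagging few wild types. Never rely on caspofungin alone, because either endpoint can miss resistance.

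The false all-pink caspofungin row is known in clade I, but other clades aren't ruled out. Performance across laboratories, in other species or with mutants outside clade I isn't established.

To validate locally, have two blinded readers apply both steps to sequenced wild types and mutants, including all-pink examples of each. If both readers clear most all-pink wild types and flag every mutant, continue. Otherwise, send all-pink isolates for confirmatory testing. This shows whether the steps work in your hands, not why wells turn pink.

The usual endpoint remains right when the caspofungin row changes color. Take the first purple or blue well, even if pink returns at higher concentrations. Keep reading all-pink anidulafungin, micafungin and fluconazole rows by color, because growth reading misses more resistance with these drugs. Other azoles, however, can give misleading all-pink rows.

If an all-pink caspofungin row's growth MIC is 0.5 mg/L or less and neither other echinocandin is flagged, treat the color as a likely artifact and record the growth MIC. If growth is undiminished and the other MICs are high, keep the resistant reading. Consider gradient strips or *FKS1* sequencing when results conflict, anidulafungin or micafungin reads a borderline 0.5 mg/L, or the patient has prior echinocandin exposure or isn't responding.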